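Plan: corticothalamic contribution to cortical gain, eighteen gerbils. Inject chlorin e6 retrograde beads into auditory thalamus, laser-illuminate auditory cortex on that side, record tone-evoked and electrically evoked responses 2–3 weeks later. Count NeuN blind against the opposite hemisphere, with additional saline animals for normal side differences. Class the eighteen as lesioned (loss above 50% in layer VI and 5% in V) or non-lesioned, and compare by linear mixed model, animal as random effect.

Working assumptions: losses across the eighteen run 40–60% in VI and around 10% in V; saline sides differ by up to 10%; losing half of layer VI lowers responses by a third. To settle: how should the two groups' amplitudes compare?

Let's first work out who lands in each group. Layer V loss is around 10%, so nearly everyone passes the 5% criterion, apart from counting noise. The split therefore rests on the 50% line in layer VI, which runs through the middle of our 40–60% range. With an even spread, we get about nine "lesioned" animals averaging 55% loss and nine "non-lesioned" animals averaging 45%. Our comparison group has received most of the same lesion.

Now we convert that to amplitude. If losing half the layer costs a third of the response, and the relationship is roughly proportional, 45% loss leaves 0.70 of normal and 55% leaves 0.63. We are comparing a gap of about seven percentage points with a real lesion effect of about 33. To get a large gap, we would need a steep biological threshold sitting almost exactly at our cut-off, and nothing suggests one.

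Could borderline animals change the picture? Normal side differences reach 10%, which shifts apparent loss by up to about five points when half the neurons remain. That is half the separation between our group means, so several animals could swap sides, and the layer V criterion is itself within normal asymmetry. This tends to shrink the gap further, but even perfect counting or another cut-off would give us no intact group. If animals vary in amplitude by, say, 20%, the standard error of the group difference is roughly 9%, about as large as the effect. The mixed model cannot recover the missing contrast.

We should expect similar amplitudes, with the lesioned group perhaps 5–10% lower and probably not significantly so, while both groups sit about a third below normal. That would not show that corticothalamic neurons are unimportant. We should record from the saline animals as intact controls, ideally with matched illumination, compare all eighteen against them, and treat cell loss as a continuous predictor.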